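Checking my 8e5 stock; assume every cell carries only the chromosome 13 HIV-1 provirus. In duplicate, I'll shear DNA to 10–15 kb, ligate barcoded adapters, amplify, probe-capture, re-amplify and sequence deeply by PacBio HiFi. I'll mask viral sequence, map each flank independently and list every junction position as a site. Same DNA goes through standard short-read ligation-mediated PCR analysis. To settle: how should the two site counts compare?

The obvious expectation is one site by each method, since every cell carries the same provirus.

However, a provirus has two host junctions. Standard ligation-mediated PCR reads outward from one LTR end and reports one site, whereas capture recovers both flanks. Would those map to the same coordinate? HIV-1 integration duplicates five bases of host DNA, so both flanks contain those bases, and their junction ends map about four to five bases apart, depending on coordinate convention. Masking the virus and listing each position independently therefore counts one insertion twice. Deeper sequencing will not resolve this, and both duplicates will reproduce it. Amplification chimeras may add scattered, weakly supported positions, but these should rarely recur.

Expect two strongly supported chromosome 13 positions by PacBio and one by ligation-mediated PCR. That difference does not indicate a second provirus. Merge opposite flanks within about 10 bases, confirm the pairing with reads spanning the provirus, and require independent shear ends in both duplicates. Both methods should then give one site.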